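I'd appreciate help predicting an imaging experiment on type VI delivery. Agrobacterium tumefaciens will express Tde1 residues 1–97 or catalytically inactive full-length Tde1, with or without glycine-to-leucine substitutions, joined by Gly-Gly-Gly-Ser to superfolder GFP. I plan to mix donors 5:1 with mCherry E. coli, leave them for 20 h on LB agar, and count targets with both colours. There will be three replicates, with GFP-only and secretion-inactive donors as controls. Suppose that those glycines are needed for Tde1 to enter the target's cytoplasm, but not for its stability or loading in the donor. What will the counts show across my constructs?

Let's start with what each pair shares. Both versions carry the same GFP, and we are assuming equal stability and loading. Could that tag stop export? Type VI secretion fires folded cargo, and Tde1 rides on the spike with help from its adaptor, so GFP need not unfold or thread through the tube. It may lower efficiency, but erasing our comparison would take an almost complete block. That would also leave the wild-type fusions at background, so it could not produce a glycine-specific loss.

Next, we are scoring green targets, which is not quite the same as cytoplasmic entry. Superfolder GFP also fluoresces in the periplasm, so a mutant stranded there could still count. To erase the difference, it would have to remain there in similar amounts, rather than being lost outside or cleared. That is possible, but failed entry does not guarantee retention. We should score green that fills the mCherry volume separately from rims or surface spots.

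Finally, overlapping donors can make a red cell look double-labelled. Our GFP-only and secretion-inactive donors measure that background, provided their brightness is comparable and we disperse the cells before imaging.

We should therefore expect double-coloured targets above background for both Tde1(1–97) and inactive full-length Tde1 with their glycines intact, although the signal may be faint. The inactive nuclease lets recipients survive to be counted. Both leucine-substituted versions should fall to or near the control level. That pattern would support the N-terminus being sufficient for delivery and its glycines being necessary, without locating the step at which the mutants stall.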